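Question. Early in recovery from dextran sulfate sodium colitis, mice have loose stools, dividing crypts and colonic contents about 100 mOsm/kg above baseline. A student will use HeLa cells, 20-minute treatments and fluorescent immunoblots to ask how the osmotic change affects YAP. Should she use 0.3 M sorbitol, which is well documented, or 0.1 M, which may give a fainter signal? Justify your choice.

Model answer. The first option buys a clear signal by exceeding the natural disturbance. This works only if the response keeps its direction across the interval. Where opposing pathways have different thresholds, intensity decides which one wins.

Here, each millimolar of sorbitol adds about 1 mOsm/kg, so 0.3 M triples the colon's change. At 0.2 M and above, the kinase LATS increases inhibitory YAP phosphorylation. The student would probably conclude that the healing colon's contents do likewise.

It is a particular fact about YAP that 0.1 M can do the reverse, reducing phosphorylation through OXSR1 and increasing target gene expression. She should therefore choose 0.1 M, adding 222 µL of a 1 M stock in medium to each 2 mL well, with equal plain medium for controls. She should measure phospho-S127 and phospho-S381 against total YAP, along with CTGF transcripts. Since laboratories do not all agree, she should verify the reversal in her cells with 0, 0.05, 0.1, 0.2 and 0.4 M, holding time and density constant.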